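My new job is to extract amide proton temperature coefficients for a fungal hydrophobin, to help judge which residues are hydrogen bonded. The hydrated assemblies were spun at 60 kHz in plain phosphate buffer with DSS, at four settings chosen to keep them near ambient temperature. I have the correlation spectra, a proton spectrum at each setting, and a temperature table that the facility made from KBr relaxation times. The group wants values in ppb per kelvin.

The DSS is what catches my eye, because with water it gives me a thermometer inside the sample. I need one. Bromine T1 is so weakly sensitive here that the table could inflate the span by half, even while following the controller, and shrink every coefficient by a third.

No additive hydroxyls obscure the water, so I will calculate T ≈ 96.9(7.83 − δ), in kelvin, from its shift in ppm against DSS.

Then I will rerun KBr at all four settings with identical spinning and flows, reading both T1 and shift. The drift-corrected shift gives T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature with slow spinning. The two can sit around 10 K apart, and neither sees my sample's radiofrequency heating.

I will judge offsets and spans separately, taking the water scale if another span supports it within 1–2 K and reporting any outlier without averaging it in. Should none agree, the group gets coefficients on each scale. This trouble does not appear in every lab, so I must test ours.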